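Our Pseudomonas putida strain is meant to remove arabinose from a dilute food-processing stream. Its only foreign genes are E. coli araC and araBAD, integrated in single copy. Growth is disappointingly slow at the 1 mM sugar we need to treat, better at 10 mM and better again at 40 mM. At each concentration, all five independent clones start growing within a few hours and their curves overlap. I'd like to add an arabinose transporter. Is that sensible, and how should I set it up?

Yes, adding transport is the sensible next experiment.

The time to hesitate is when a transplanted pathway gives long lags that differ between cultures. That pattern suggests mutants escaping a harmful or overactive component. For example, E. coli araE can hinder P. taiwanensis that already has a XylE-containing xylose module, even in single copy under its own promoter. There, araCBAD alone is the better design.

Your clones start promptly and together, so the curves describe the strain you built. Their rate also keeps improving as sugar rises well into the millimolar range, which fits weak uptake. Go ahead as follows.

1. Keep the present strain as your reference, and leave araCBAD and its divergent promoter region unchanged.
2. Add araE in single copy at one neutral site, making separate variants with a graded set of promoters that starts weak. Membrane proteins often have a limited useful expression range.
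3. Verify each insert by sequencing, and keep at least three independent clones per variant.
4. Wash the precultures and inoculate at equal density into 1, 10 and 40 mM arabinose, with a glucose control. Because 1 mM sugar yields little biomass, use a small inoculum and a long-path cuvette or cell counts at that concentration.
5. Fit the slope of ln(OD), or ln(cell count), against time during exponential growth, and record the lag separately. Measure residual arabinose too, since removal is your goal.
6. Choose the weakest promoter that meets your removal target at 1 mM while preserving a prompt, uniform start. Then confirm its performance in the real stream.

Results with added transporters are mixed across labs, and I cannot promise that weak AraE will work in your host. The reference strain provides your check. If uptake is limiting, a functioning transporter should give its largest relative benefit at the lowest sugar concentration.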